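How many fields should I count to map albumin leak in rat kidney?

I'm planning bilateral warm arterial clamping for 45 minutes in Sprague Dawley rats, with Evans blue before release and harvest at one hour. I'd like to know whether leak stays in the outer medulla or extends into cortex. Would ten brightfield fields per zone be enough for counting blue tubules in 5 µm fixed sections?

The color in those images will come from dyed blood inside vessels. Evans blue also leaks, turning the bisected kidney dark blue, but that leaked portion goes undetected by brightfield in thin fixed sections. However many fields you count, you'll find hardly any blue tubules, even where albumin is widespread.

An albumin antibody should mark tubules across the corticomedullary boundary by your harvest time. It gives a serviceable map, although it hasn't been established as better on matched sections and can't reveal the route albumin took.

After a peroxidase quench, start with rabbit monoclonal anti-albumin (1:1000, 10% goat serum, 4 °C overnight). Follow with peroxidase-linked secondary (1:400, 50 minutes), diaminobenzidine (five minutes) and hematoxylin (one minute). Run no-primary and diaminobenzidine-only controls on clamped kidney, because trapped hemoglobin produces brown too.

When the controls look right, try the percentage of tubules per zone with stained lumens or diffusely stained cells. Leave out vessels and the small absorption droplets also seen in shams. Spend your counting time on those slides.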